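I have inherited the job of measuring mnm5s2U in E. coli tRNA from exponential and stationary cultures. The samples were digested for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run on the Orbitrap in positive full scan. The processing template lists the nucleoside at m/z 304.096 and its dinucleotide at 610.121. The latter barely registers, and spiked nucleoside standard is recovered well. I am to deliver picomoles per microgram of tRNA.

The natural first move is to read the 304.096 area off the standard curve, but that could undercount. Extensive digestion with these enzymes can also release an unidentified product 154 Da heavier, apparently as the dinucleotide is cleaved. My template misses it. The tiny dinucleotide peak therefore proves little, and so does the spike, which never had to be cut out of RNA.

I will extract m/z 458.1 ± 0.2 across each whole chromatogram, then narrow the window around the measured mass. A candidate must show a fitting isotope pattern and modified-base fragments, and be absent from an enzyme-only blank.

My total will be the sum of area divided by response factor for all three forms. The standard calibrates only the free one, so assuming equal responses makes that sum semiquantitative.

The evidence is qualitative and from one laboratory, so I cannot borrow a correction factor. I will vary enzyme dose and time to see whether my total holds steady. If the extra forms are negligible, the curve will do. If they are substantial and uncalibrated, I will report free mnm5s2U as a lower bound.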